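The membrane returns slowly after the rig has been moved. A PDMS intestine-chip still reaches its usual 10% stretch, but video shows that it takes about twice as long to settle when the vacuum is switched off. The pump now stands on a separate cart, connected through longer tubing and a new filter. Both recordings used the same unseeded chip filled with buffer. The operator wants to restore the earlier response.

Rejecting the chip as defective would probably waste a good device and leave the fault in place. Unchanged steady stretch suggests that its stiffness and the final vacuum are unchanged, so suspect slow venting.

In a chip carrying mature epithelium, recovery time can also reflect tissue condition, because cells can delay recoil substantially without altering the extent of stretch. That effect is not seen consistently across laboratories and should be checked by remeasuring after cell removal. This chip held only buffer on both occasions, so ordinary pneumatic troubleshooting applies.

1. Inspect the line for kinks and trapped liquid, and confirm that the valve opens fully to atmosphere.
2. Record pressure near the chip during release, if a sensor is available.
3. Bypass the filter and film a release. Then restore the original tubing length and film another.
4. Compare settling times over several releases for each arrangement.

Replace the restrictive part or move the vent valve closer to the chip. Once the earlier response returns, record the plumbing layout and keep it fixed.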